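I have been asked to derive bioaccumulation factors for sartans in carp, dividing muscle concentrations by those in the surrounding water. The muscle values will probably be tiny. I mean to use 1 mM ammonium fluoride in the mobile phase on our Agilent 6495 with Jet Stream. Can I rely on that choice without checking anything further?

Yes, as my starting mobile phase. Most sartans give around tenfold more [M+H]+ signal with it than with 0.1% formic acid on at least one setup like ours. I need no preliminary experiment to begin there.

What I cannot assume is a tenfold better quantification limit in carp. That has not been shown for real samples, and muscle brings its own noise and suppression. An optimistic limit could have me calculating factors from peaks that cannot support them.

I will therefore measure limits in spiked muscle, with labeled surrogates, during normal validation. I can compare additives in the same session, using extract at 5–10 ng/mL and three 2 µL injections apiece. I will flush between them, open up the acquisition windows and leave the column, gradient and source alone. Then I will read area and signal-to-noise for each weaker transition. Only a lack of signal-to-noise improvement for my limiting sartans would send me to formic acid. I am making up the fluoride mobile phase first.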